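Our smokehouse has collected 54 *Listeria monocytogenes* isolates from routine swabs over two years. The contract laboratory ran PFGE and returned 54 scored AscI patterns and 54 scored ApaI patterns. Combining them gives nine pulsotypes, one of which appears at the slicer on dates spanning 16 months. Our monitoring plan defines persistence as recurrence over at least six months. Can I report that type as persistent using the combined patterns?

Yes, the ordinary two-enzyme analysis is appropriate here.

Combined typing becomes misleading when isolates are excluded for lacking one profile. That can happen with *L. innocua*, in which some whole clones give good AscI patterns but nothing usable with ApaI, so a long-term resident can vanish from the results. You have both patterns for all 54 isolates, which means that requiring both has excluded nobody.

Keep defining a pulsotype as isolates indistinguishable with each enzyme. Dice similarity with UPGMA and 1.5% position tolerance is a usual choice for clustering, followed by a look at the matching lanes. List the sampling dates and locations for each of the nine types and apply your six-month rule. The slicer type meets it comfortably, and no extra digests are needed.

In the report, say that an indistinguishable pulsotype was recovered over 16 months. That could reflect survival in the slicer or repeated arrival on raw fish, so inspect the machine and sample incoming material. Genome sequencing can give finer resolution if you need it.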